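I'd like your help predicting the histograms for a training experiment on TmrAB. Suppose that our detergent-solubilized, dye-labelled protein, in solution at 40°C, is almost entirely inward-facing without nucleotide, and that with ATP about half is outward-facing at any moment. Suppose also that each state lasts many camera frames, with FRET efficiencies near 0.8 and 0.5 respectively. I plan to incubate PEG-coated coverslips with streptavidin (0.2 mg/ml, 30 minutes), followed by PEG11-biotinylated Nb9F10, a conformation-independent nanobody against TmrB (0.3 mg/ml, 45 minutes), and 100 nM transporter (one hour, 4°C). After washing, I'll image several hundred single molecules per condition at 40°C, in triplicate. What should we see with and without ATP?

Since each state lasts many frames, the camera should resolve the two efficiencies, so what matters is whether mounting the protein changes their populations or our ability to read them.

The nanobody touches the transporter directly and could favour one state. Shifting a 50:50 mixture to 75:25 takes only about 0.7 kcal/mol, but that requires preferential binding or an effect on a cycling step, and you have chosen a conformation-independent binder. The PEG11 spacer and PEG coating also limit contact with streptavidin and glass. A large distortion is unlikely, and comparing ATPase activity with and without nanobody would be a simple confirmation.

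The loading steps could affect spot density. I take it that your coating includes some biotin-PEG, since streptavidin needs an anchor, and that you rinse between additions. An hour at 100 nM is generous for single-molecule work, but the final density depends on the available anchors. Inspect the first field, dilute if spots overlap, and keep traces with single-step bleaching.

The washes and imaging buffer matter because they can strip the micelle. Keeping detergent above its critical micelle concentration throughout removes that concern. The cold incubation should leave no lasting bias in this thermophilic protein once the chamber reaches 40°C, and so little immobilized enzyme will not appreciably deplete millimolar MgATP.

Without ATP, you should see one dominant peak near 0.8. With ATP, expect two peaks near 0.8 and 0.5 with roughly equal areas, although their heights may differ if their widths do. The overall mean will be about 0.65, but few frames should sit there. Traces that last long enough before bleaching should step between the two levels, and any donor-only molecules will form a separate peak near zero that you can exclude.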